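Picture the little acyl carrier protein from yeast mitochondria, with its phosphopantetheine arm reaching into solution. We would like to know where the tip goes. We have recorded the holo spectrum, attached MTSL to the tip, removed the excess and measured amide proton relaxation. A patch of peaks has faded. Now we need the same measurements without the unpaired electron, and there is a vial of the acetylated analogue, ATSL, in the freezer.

Leave that vial where it is, because your best reference is already in the magnet. A swinging arm can be fussy about its cargo. Give it ATSL and it may settle into two long-lived states, splitting the very peaks you care about. Would mass spectrometry warn you? No, because both states weigh the same. You would divide by about half a peak, get about twice the true ratio, and conclude that the tip is farther away than it is. We don't know how common this is, since the evidence rests on one protein.

So finish your paramagnetic measurements, and then switch the radical off. Add five equivalents of ascorbic acid from a 200 mM stock and give it two hours at 25 °C. You have changed the label by one hydrogen, whereas DTT or TCEP would have cut it off.

Check the pH. Once the lost peaks are back and steady, measure again and subtract the reduced R₂ from the paramagnetic R₂. That is Γ₂. Before believing it, lay your reference over the holo spectrum and count peaks. If they have doubled, reject the reference.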